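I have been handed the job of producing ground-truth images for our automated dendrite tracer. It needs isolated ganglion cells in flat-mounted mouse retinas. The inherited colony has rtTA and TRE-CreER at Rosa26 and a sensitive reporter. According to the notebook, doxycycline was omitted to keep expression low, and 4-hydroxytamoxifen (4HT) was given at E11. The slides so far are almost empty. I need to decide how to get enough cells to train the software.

My first impulse is more 4HT, but that needs CreER to act on. Without doxycycline, the Tet promoter sits idle and can become uninducible, probably by epigenetic silencing. Adding doxycycline at E9 would likely be too late as well.

I will check plugs and try 1 mg/mL in the water from E3 through E12, then titrate the E11 injection on that fixed schedule. Doxycycline-only litters will reveal background. Because the E2–E4 window rests on limited evidence, I will include a late-start group before scaling up image collection.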